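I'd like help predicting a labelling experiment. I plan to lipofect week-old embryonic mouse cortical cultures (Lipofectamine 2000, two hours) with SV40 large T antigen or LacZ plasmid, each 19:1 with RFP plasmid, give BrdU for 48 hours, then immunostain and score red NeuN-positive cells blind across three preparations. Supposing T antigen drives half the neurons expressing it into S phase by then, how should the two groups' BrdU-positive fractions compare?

Lipofection and BrdU labelling were both developed largely on dividing cell lines. Lipofection benefits from nuclear envelope breakdown at mitosis, while reading BrdU as S phase assumes that incorporation reflects replication and that labelled cells survive to be counted. Week-old cortical neurons are postmitotic, so these assumptions need examining.

Without mitosis, plasmid enters the nucleus inefficiently, and roughly a few percent of neurons or fewer will turn red. That limits the number scored without changing the labelled fraction. Both plasmids travel in the same complexes, and the 19:1 excess means that a visibly red neuron very probably expresses the test gene too. Dividing glia may transfect and take up BrdU, but NeuN excludes them. Progenitors could divide and then acquire NeuN, although little neurogenesis remains at this age and the window is short.

Damaged neurons can also incorporate BrdU through repair. However, repair replaces tiny stretches of DNA compared with replication, so it should rarely produce convincing nuclear staining, and the LacZ group reveals any contribution from lipofection.

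Finally, forced cell cycle entry can kill neurons, selectively removing positives. Losing a quarter of the responders would lower 50% only to about 43%, and erasing the contrast would require nearly all of them to disappear within two days. That is unlikely, particularly since T antigen inhibits p53.

The T antigen group should therefore show a much higher BrdU-positive fraction, roughly 40 to 50% of red NeuN-positive cells, against zero to a few percent with LacZ.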